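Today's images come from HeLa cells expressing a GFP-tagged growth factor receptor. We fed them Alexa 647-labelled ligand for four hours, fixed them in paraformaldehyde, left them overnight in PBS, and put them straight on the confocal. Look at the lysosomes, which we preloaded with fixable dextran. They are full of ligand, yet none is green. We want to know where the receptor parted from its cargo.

First ask whether it left at all. Lysosomal acidity switches off over nine tenths of EGFP fluorescence, and you cannot trust fixation and neutral storage to restore it. Give a parallel fixed dish 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Image both dishes in neutral buffer at identical settings, and compare background-subtracted GFP within the dextran spots. If green appears, the tag was there all along. The evidence is limited, and lingering acid is an unproven explanation, but make this comparison before you invoke recycling or degradation.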